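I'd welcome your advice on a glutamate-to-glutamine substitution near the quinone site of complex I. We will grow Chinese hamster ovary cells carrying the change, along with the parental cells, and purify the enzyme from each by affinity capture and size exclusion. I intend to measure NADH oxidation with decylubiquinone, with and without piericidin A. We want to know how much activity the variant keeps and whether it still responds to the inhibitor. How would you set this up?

Your NADH assay is the right one. NADH gives misleading answers when the source organism has the alternative dehydrogenase NDH2. In the yeast Yarrowia lipolytica, that enzyme can co-purify with complex I and make an inactive mutant appear active and piericidin-resistant. Your protein comes from hamster cells, and mammals have no NDH2, so there is none to carry through your columns.

Put equal amounts of parental and variant enzyme into your usual lipid-containing buffer with decylubiquinone. Start each reaction with NADH and record the initial linear fall in absorbance at 340 nm minus 380 nm. Divide the slope by 4.81 mM⁻¹ cm⁻¹ and the path length to obtain the oxidation rate, then express it per milligram of enzyme. Do the same with piericidin A present.

The difference between the two rates is the inhibitor-sensitive activity, and the fraction lost tells you how well each enzyme responds to piericidin. Go ahead with NADH, and report the variant's activity as a percentage of parental activity, with the percentage inhibition of each beside it.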